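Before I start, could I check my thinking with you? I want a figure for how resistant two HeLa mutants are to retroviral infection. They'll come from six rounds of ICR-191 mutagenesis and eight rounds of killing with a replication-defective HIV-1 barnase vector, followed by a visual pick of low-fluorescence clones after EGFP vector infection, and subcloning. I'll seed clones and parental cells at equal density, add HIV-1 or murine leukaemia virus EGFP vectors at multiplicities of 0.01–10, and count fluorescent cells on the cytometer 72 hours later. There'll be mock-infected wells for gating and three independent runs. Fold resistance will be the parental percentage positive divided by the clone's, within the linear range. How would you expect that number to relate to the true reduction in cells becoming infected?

The cytometer scores a cell as positive once it crosses a gate set on mock-infected cells. With a typical strong promoter, one EGFP provirus at 72 hours usually puts a HeLa cell tens to hundreds of times above background. A cell can therefore be severalfold dimmer and still be counted.

That matters because you're picking clones for low fluorescence, so I'd ask whether they might be infected normally and just report it badly. To distort the percentage much, the defect would have to remove nearly all the signal. The EGFP gene arrives fresh after mutagenesis, so ICR-191 can't have damaged it. The clones will also have survived eight rounds of barnase, which doesn't depend on fluorescence and kills at very low expression. A cell that merely made less protein or folded EGFP poorly should have died there. Near-complete shutdown of the provirus could pass both selections, but that is itself a block to productive infection. Substantial dimming would also show in the histograms you're already collecting, as a positive peak sliding into the gate.

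Your linear range takes care of saturation. Below roughly 10–20% positive, most transduced cells carry one vector, so the percentage tracks infection events, provided the clone's counts are clearly above mock.

I'd expect your ratio to be a good estimate of the true fold reduction in productively infected cells. Report it separately for each clone and vector, with the spread across the three runs.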